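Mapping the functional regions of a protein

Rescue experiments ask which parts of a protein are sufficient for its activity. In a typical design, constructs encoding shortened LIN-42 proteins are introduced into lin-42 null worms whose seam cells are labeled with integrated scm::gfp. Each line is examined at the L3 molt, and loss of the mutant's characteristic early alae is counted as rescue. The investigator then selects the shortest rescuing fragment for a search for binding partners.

Rescue must first be confirmed without the seam marker. By itself, scm::gfp can almost eliminate early alae in lin-42 nulls, making an inactive fragment appear functional. Score unmarked nulls with and without each construct by DIC, matching growth and stage, and choose the fragment from that comparison. Check weak multicopy rescue against a promoter-only array. Where a marker is essential, try elt-5::his-24::mCherry, first comparing marked and unmarked nulls for both any alae and complete alae. Hypodermal reporters differ greatly in their interference, so each requires its own test.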